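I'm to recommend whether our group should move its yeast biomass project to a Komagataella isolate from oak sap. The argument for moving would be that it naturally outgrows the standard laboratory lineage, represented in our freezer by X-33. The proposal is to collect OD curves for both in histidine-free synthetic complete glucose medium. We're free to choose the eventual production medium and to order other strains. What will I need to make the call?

As proposed, this could favor the oak isolate for the wrong reason. X-33 passes as His+, yet it grows more slowly in this medium than it does with histidine, especially over the first day. I could end up recommending a change of host when a supplement would have done.

X-33 also can't speak for its lineage. It has a substitution in His4, which might explain the slowness, and over 70 other mutations from GS115. Even on rich medium it is more sensitive to Congo red than its ancestor, Y-11430. So my first step is to order that ancestor.

Next I'll set up independent replicates of all three strains, with and without histidine, matching precultures, starting density, temperature and aeration. The amount of histidine needed isn't established, so I'll include a higher level too. I won't assume that either gives the maximum rate.

I'll sample closely from inoculation onward, since it isn't settled how much of the X-33 gap is lag and how much is exponential rate. For each culture I'll subtract the blank, plot ln(OD) against time, fit the straight stretch, and note the lag separately.

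Then I'll look at the response to histidine before ranking anything. If X-33 improves and Y-11430 doesn't, our stock has a limitation of its own. If they improve equally, I'll suspect an ordinary nutritional benefit. If neither moves, histidine isn't detectably limiting in my conditions.

That leaves two comparisons, each within one medium. The isolate against Y-11430 tells me whether it outgrows the unmutagenized lineage. The isolate against X-33, with histidine unless it proves useless, tells me what we'd gain over our present strain. Every figure will carry its strain and supplement.

I'll recommend the move on growth grounds only if the isolate beats both by more than the replicate uncertainty. Otherwise we stay within the laboratory lineage.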